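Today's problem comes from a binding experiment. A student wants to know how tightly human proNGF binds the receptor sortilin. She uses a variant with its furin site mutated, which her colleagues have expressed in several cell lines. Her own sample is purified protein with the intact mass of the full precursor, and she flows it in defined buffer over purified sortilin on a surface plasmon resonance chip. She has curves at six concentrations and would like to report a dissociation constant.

A hasty answer would get the affinity wrong by fitting the raw curves, which include buffer effects and sticking to the chip. We will correct those in a moment. First, can she call the binding species a precursor?

That label becomes doubtful when a site mutant is expressed in a new cell line and assumed to stay whole. Each host has its own proteases. GDF15 R193A resists cleavage in SW480, for instance, but gives mature-sized protein in Caco-2, perhaps through a second convertase motif. For experiments in cells, you would scan the whole precursor for backup sites and examine the medium of every host.

Now look at what she has. Her protein is purified, its mass shows that it is full length, and it meets only buffer and a purified receptor. There is no host in this assay to process it. She can call it proNGF and analyze the curves in the ordinary way.

First, she subtracts the reference channel from each curve. Second, she subtracts a buffer-only injection to remove drift. Third, she checks that the injections reach a plateau and that a repeated concentration gives the same response, showing that the surface is stable.

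Fourth, she plots plateau response against concentration and fits R = Rmax × C / (KD + C). Here C is the proNGF concentration, Rmax is the response at saturation, and KD is the dissociation constant. Her concentrations should lie on both sides of KD. If the curves do not level off, she fits the association and dissociation phases instead and takes KD = koff / kon.

Finally, she inspects the residuals, repeats the series, and reports the value with its uncertainty. Because proNGF is a dimer and may engage neighboring receptors, she calls it an apparent affinity. That affinity belongs to the precursor variant she injected.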